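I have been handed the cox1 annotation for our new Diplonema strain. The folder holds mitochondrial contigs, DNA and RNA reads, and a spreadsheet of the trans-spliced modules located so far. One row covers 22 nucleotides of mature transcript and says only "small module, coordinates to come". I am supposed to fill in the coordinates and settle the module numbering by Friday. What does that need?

I must first try to continue the two adjacent modules across those 22 bases, letting genomic A pair with cDNA G and genomic C with cDNA T. Clustered A-to-I and C-to-U editing near diplonemid junctions cuts ordinary alignments short, so this row could simply be a neighbour's edited end. Shorter search words might never find it.

I'll pull 35 genomic bases beyond each gap-facing match end, in transcript orientation, convert G to A and T to C in both sequences, and extend without gaps. Then I'll undo the conversion and check the direction of each difference. Chance matching runs at roughly 0.5^L for L bases, so I won't trust tiny extensions. Spare junctional Ts could be appended uridines.

If it fits, the row goes, the neighbour grows, and I log edits, added uridines and uncertain boundaries separately. I'll check with editing-tolerant RNA remapping, precursor reads, and DNA reads to exclude variants.

Otherwise I'll search all contigs and raw DNA reads just as tolerantly. It might be a real module, but until located it is "unassigned".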